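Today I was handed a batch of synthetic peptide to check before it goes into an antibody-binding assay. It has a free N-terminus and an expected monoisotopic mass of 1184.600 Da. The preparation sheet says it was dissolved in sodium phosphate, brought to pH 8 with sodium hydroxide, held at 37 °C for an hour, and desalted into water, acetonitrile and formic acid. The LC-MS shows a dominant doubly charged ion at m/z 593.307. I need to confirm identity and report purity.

A free N-terminus sitting at pH 8 makes me check which base was used. Trialkylamines can bring their corresponding aldehydes with them, even when new or distilled, and those can modify the N-terminus. I would then look for an extra 12 Da with trimethylamine, 26 Da with triethylamine or 40 Da with tripropylamine, and pretreat the reagent with n-propylamine.

Here the pH was set with sodium hydroxide in phosphate, and there is no trialkylamine in the later solvents either. That source of aldehyde is absent, so I have no reason to add a scavenger or those modifications.

I will do the ordinary check. Adding two protons to 1184.600 and dividing by two gives 593.307, which agrees with the observed ion. Next I will confirm the identity from the fragments, integrate the UV chromatogram against a solvent blank, and report the main peak as a percentage of total peptide peak area. Any minor peaks get the normal review for synthesis by-products and oxidation, and then I can write up the batch.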